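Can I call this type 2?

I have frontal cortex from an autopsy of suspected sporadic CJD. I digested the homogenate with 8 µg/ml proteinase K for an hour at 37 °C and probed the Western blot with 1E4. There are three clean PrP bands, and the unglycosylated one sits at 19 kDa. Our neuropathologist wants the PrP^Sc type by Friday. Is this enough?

Calling it type 2 could mislabel a type 1 case. At 5–10 µg/ml proteinase K, 1E4 can show 19 kDa for both type 1 and protease-sensitive abnormal PrP, so underdigestion can make the fragment look smaller. Report "type undetermined" for now.

Repeat at 0, 5, 10, 25, 50 and 100 µg/ml. Read the band that persists above 25, normally at 50 or more: 21 kDa means type 1, and 19 kDa means type 2. Evidence for the shift is thin, so use doses where known types read correctly and non-CJD brain is blank.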